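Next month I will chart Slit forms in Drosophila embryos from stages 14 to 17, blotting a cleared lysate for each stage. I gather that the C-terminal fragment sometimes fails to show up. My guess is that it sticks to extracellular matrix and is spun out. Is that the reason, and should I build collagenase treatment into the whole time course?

It could be, and one lab reads it that way, but it has not been established. Collagenase does bring up a band near 40 kDa in some preparations, although the enzyme or a contaminating protease might make that band from full-length Slit. What is clear is that some extracts rarely show Slit-C despite cleavage. Other groups see it near 80 kDa with no special treatment, so try your own lysates first.

Probe early and late samples with anti-Slit-N at 1:50,000 and C555.6D at 1:100, checking both sizes. Slit-N demonstrates cleavage, though not its extent. Verify an 80 kDa band with amontillado mutants, where very little should remain.

If Slit-N is the lone fragment, blot a hot-SDS pellet extract and the medium from dissociated embryos, and keep whichever contains Slit-C. Turn to collagenase only when both are negative. Include undigested cells, plus soluble full-length Slit with and without enzyme to see whether digestion itself creates the band.

For now, plan the series around ordinary lysates and both antibodies, and save the pellets.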